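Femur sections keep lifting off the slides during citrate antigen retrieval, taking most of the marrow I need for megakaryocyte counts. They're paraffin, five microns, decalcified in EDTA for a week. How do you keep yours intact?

The most effective change is usually gentler retrieval, because boiling makes bone collagen shrink and pull the marrow off with it. Try citrate in a 60 to 65°C water bath overnight, in a covered jar, and let the slides cool in the buffer.

Adhesion and processing matter too:

- Use charged slides such as Superfrost Plus, with no gelatin or other adhesive in the flotation bath.
- Drain upright, dry overnight at 37°C, then bake at 60°C for one to two hours. Trapped water is a common cause of lifting.
- If cutting feels gritty, decalcification is incomplete. A week can be marginal, so give future femurs about two weeks in 10% EDTA, pH 7.4, with agitation and regular changes. Existing blocks can be surface decalcified.
- Cut at 3 to 4 microns with a fresh blade, and wash by gentle dipping.

Compare both retrieval methods on spare, well-baked sections, checking staining as well as retention. If they still lift, try a brief proteinase K digestion, provided your antibody tolerates it.

If you only need counts, H&E needs no retrieval and shows mature megakaryocytes well, although you'll miss small, immature ones.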